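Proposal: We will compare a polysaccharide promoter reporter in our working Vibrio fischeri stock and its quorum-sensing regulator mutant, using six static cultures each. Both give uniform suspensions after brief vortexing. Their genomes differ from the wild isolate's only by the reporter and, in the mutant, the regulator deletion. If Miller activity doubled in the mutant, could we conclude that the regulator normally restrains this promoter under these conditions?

Review: Any conveniently behaved stock makes me ask what it has lost, since a background defect can inflate the effect of the mutation being studied. Mice bought for their slow retinal degeneration, for instance, can carry a second mutation that makes the first look far more destructive. In V. fischeri, deleting a matrix gene to prevent clumping can likewise produce apparent repression that is negligible in matrix-producing cells.

That requires a second lesion, and your genome sequences exclude one. The matrix genes are intact, and vortexing alone provides the even suspensions, so your two strains already make the relevant comparison.

Run the pair as proposed and normalize to optical density. A reproducible doubling would support the conclusion that the regulator restrains this promoter, directly or indirectly, in static culture.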